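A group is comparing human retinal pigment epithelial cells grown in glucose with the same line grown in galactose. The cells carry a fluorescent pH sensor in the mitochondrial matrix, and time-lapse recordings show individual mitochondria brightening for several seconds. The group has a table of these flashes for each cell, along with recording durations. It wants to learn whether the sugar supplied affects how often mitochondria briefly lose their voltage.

The usual estimate divides flashes by recording time, which wrongly takes for granted that every voltage drop produces a visible pH response.

Suppose a cell depolarizes D times per minute, and a fraction c of those events alkalinize the matrix detectably. In T minutes, it produces N = DT drops and K = cN flashes. The flash rate is therefore

F = K/T = D × c.

One measurement cannot fix two unknowns. Dividing c by ten looks exactly like dividing D by ten, while doubling D and halving c changes nothing. Confirming each flash with a voltage dye also fails, because flashless drops are never examined.

N must therefore be observed independently. Image TMRM simultaneously with the sensor, at one frame per second or faster. Obtain N from sudden, reversible TMRM losses alone, then obtain K by checking those locations for pH rises beginning within about a frame. Report both D = N/T, reflecting initiation, and c = K/N, reflecting the response. When N is zero, c is undefined.

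Experimental support varies among labs, so check that c reaches about 0.9 in your healthy controls.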